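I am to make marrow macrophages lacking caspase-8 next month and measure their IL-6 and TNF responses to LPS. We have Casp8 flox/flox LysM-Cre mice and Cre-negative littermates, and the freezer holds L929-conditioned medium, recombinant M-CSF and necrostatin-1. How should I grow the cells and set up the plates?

My instinct is to put necrostatin-1 everywhere to prevent necroptosis. But it suppresses some TNF and IL-6 responses to TLR ligands, so I could hide what I am measuring. Marrow like ours can yield deficient macrophages without rescue. Results differ between labs and the evidence on yield is thin, so I need a pilot.

I'll take three mice of each genotype and split their marrow between our usual medium and DMEM with 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate, antibiotics and 100 ng/mL M-CSF. That recipe is workable, though not proven better. On day 6, I'll replate at 1.75 million cells per well in six-well plates. On day 7, I'll check viable yield, caspase-8 protein, residual floxed allele and LDH, then repeat LDH after LPS.

If caspase-8 persists, I can't call the cells knockouts. Poor yield or heavy death would send me to a Ripk3- or Mlkl-deficient background with matched controls. If yield and deletion are good and death is modest, I'll run without rescue, keep 30 µM necrostatin-1 for parallel wells, and verify every batch.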